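Dear student,

A system pushed less hard than it requires looks just like one that cannot respond. Cancer cells deprived of glutamine can ignore the usual dose of CX-5461, a drug that normally raises the stress protein p53. Nobody knows why, but the pathway isn't dead, since a higher dose can bring the response back.

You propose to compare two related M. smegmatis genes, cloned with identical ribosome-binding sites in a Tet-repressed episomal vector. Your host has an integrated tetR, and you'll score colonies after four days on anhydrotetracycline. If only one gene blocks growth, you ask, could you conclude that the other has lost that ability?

You would be inferring inability from a push of limited size. The resemblance to the drug is one of logic only, but your second protein might just need to be more abundant, and you would have mistaken lower potency for lost function.

Here a bigger dose is no dependable rescue. Induction can fall short of full expression even with extra anhydrotetracycline and weakened repression. Put both plasmids and empty vector into cells with no TetR, checking the same preparations in your uninduced host. An inhibitor should yield at least a thousandfold fewer transformants than empty vector, while a tenfold dip is unconvincing. If the second gene transforms and grows normally there too, sequence its promoter and insert from those colonies, and only then write "non-inhibitory at the expression achieved".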